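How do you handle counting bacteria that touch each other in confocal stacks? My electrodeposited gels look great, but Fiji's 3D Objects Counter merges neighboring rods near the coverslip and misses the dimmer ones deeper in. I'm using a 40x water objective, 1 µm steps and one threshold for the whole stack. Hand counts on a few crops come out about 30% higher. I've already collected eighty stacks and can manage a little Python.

I'd correct for depth, then split touching cells with a seeded 3D watershed. Objects Counter treats anything connected as one object, and no single threshold will suit both bright, crowded cells and dim, deep ones. Your eighty stacks are probably usable.

In Python, subtract the background and smooth lightly, with a Gaussian sigma of about one pixel in xy. Fit a smooth curve to the brightness of isolated cells against depth and divide each slice by it. Avoid normalizing to slice means, which also reflect how many cells are present. Threshold the corrected stack, run SciPy's distance_transform_edt with your voxel dimensions as the sampling, then use scikit-image's h_maxima for seeds and watershed to split them. Raise h if single rods break into pieces, and lower it if pairs stay merged.

If rods lying side by side still merge, try Omnipose's pretrained bacterial fluorescence model, which handles elongated cells better. Run it slice by slice and link overlapping masks so each cell counts once. BiofilmQ is a good alternative without coding, especially for biovolume.

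Your 1 µm steps are about a cell's width, so some vertical neighbors will be inseparable by any method. For those clumps, divide their volume by the median volume of isolated cells at the same depth, and report the count as an estimate. For future stacks, use steps of 0.3 to 0.5 µm and pixels of 0.1 to 0.15 µm, and set the correction collar if there is one.

Before running the batch, hand count about ten crops covering shallow, deep, sparse and crowded regions. Tune on half and test on the rest, aiming for agreement within about 10% with no trend in depth. Inspect the overlays too, because splits and merges can cancel to give a convincing total. Then freeze the settings for all eighty. Don't simply add 30% to your existing counts, since the error changes with crowding and gel thickness.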